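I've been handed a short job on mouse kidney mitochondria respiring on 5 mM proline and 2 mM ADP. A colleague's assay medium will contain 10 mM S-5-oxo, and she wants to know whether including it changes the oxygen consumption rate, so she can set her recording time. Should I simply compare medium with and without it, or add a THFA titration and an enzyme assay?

I may well get no response from an inhibitor, and such results are ambiguous: either the target is idle or the drug isn't stopping it. Indeed, 10 mM S-5-oxo inhibits proline respiration in mouse liver mitochondria but, inexplicably so far, leaves kidney much as it was. THFA inhibits both, so it would be wrong to take an unchanged kidney rate as excluding proline dehydrogenase.

But she is drawing no conclusion about the enzyme from this. She needs to know how fast oxygen disappears in her medium, and an unchanged rate answers that whatever its cause. Nothing THFA showed could alter her timing. I'll split each preparation, record with and without S-5-oxo at her protein concentration and temperature, and send her both rates.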